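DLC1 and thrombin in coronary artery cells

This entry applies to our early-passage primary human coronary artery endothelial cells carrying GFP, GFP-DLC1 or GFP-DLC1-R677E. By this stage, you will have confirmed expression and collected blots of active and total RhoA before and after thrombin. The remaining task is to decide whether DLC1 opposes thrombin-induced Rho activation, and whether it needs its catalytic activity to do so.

1. Base the decision on basal membrane imaging. DLC1 can block that pool while total RhoA-GTP holds steady, so blots alone risk a false negative.
2. Coexpress a low level of dT-2xrGBD to follow endogenous Rho-GTP. Retain both controls, since R677E may be dominant negative.
3. Seed equally on fibronectin-coated glass and use total internal reflection fluorescence with a fixed angle and focus lock. The sensor reports by moving, so whole-cell brightness is uninformative.
4. Record at 10-second intervals, allowing 3 minutes for baseline and 12 minutes after thrombin.
5. Calculate F(t)/F0, each footprint's background-corrected mean divided by its baseline average. This adjusts for sensor expression but also erases resting differences.
6. Track cell outlines and run vehicle and inert membrane marker checks, because retraction changes intensity too.
7. Compare values at 2 minutes over three or more independent experiments. Choose cell numbers from a pilot, as evidence on the effect size is sparse.
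8. Read the traces alongside your blots. A flat wild-type trace with rising controls and preserved bulk activation supports local, GAP-dependent inhibition, although it does not place that action at adhesions.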